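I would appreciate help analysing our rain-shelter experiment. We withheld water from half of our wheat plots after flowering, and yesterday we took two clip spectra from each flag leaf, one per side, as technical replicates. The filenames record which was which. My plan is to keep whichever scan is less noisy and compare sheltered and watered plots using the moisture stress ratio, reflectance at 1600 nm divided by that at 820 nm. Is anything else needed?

Keep both scans, because the sides are not interchangeable replicates. Expect the underside to be darker at 1600 nm and brighter at 820 nm. Both changes lower your ratio, making the same leaf seem less stressed. Choosing by noise could leave different proportions of undersides in your treatments, creating or hiding a drought response.

First subtract each top spectrum from its matching bottom spectrum, and graph the average within each treatment. Look also at 1400 and 1900 nm, where water absorbs strongly. The top is usually darker there, which suggests that the 1600 nm gap arises from anatomy or dry matter.

Next, model the ratio as side + treatment + side × treatment, with random effects for plot and leaf. Report the drought contrast separately by side, since the offset may vary with water supply.

Finally, invert PROSPECT, a leaf optical model, to estimate equivalent water thickness. Prefer that estimate if it separates treatments while agreeing between sides. This behaviour is only narrowly established, in durum, so scan, weigh and dry some fresh leaves and compare it with water mass per area.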